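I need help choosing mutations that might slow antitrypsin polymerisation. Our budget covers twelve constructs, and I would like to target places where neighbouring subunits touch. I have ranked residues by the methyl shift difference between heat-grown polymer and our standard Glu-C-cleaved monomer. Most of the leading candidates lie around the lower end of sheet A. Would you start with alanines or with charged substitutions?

Hold the order until you have ranked the residues against chymotrypsin-cleaved protein. Your candidates sit exactly where Glu-C leaves its own mark. By cutting at P5–P4 instead of P1–P1′, it shortens the inserted strand by four residues, and surrounding methyls shift by anything up to about 0.3 ppm. You could spend all twelve constructs on that gap. High thermal stability or a normal-looking crystal structure would not clear your standard.

Expect to sacrifice much of the starting monomer as enzyme complex, and optimise on a small scale. Treat antitrypsin with bovine chymotrypsin at 1.5:1 by moles, at 37 °C overnight. Block the protease with inhibitors, then recover the uncomplexed cleaved species on an anion exchange column, checking its purity by SDS-PAGE.

Measure it under the same conditions as the polymer, and tabulate Δδ = √[ΔδH² + (ΔδC/4)²] against each standard. Drop sites that stand out only in the Glu-C column. Any that persist are worth testing, although a shift does not prove contact. The list may well empty, in which case choose mutations using independent structural evidence.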